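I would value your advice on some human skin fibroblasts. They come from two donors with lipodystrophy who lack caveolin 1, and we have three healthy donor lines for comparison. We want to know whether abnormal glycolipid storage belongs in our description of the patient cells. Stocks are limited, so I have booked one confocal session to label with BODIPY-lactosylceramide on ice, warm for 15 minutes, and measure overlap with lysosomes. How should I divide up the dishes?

That session could wrongly clear the patient cells of a storage defect. The caveolar route is slow and carries little traffic, so cells lacking it can look healthy until they have faced excess lipid for hours. Even a long chase would leave your small cold dose unchanged.

Reserve a few dishes for cold-only and 15-minute labeling, where donors should agree. Give most dishes 5 µM probe on albumin at 37 °C for a full 3 hours. Wash, chase for 1 hour at the same temperature, and finish with 20 nM LysoTracker Deep Red. Image unfixed cells and calculate the lysosome-masked share of each cell's background-subtracted BODIPY. Offset the channels by more than one punctum to gauge accidental overlap.

This recipe rests on immortalized mouse cells, and other groups' results are mixed. Pilot it in one patient line and one healthy line, changing dose and duration independently. Before calling any buildup missorting, check that cathepsin activity and probe metabolism on thin-layer chromatography are comparable. Describe the finding as storage under lipid loading.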